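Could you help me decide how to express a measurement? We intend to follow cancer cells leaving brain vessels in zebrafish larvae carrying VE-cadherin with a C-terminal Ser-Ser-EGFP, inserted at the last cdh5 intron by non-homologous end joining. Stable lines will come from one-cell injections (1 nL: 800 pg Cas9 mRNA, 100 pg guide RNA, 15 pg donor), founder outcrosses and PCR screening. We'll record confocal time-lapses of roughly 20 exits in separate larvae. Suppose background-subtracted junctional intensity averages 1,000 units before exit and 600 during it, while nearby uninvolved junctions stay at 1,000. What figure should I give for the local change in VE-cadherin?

If your figure turned out wrong despite steady neighbouring junctions, I would first ask whether EGFP had faithfully represented VE-cadherin. End joining can leave indels or extra donor copies that a simple PCR screen misses. However, small intronic indels are usually spliced away, and a stable line with junctional fluorescence is good evidence of an in-frame fusion under endogenous control. Outcrossing removes founder mosaicism. In heterozygotes you see only the tagged share, but that share cancels when you compare a junction with itself. Tagged and untagged molecules would have to leave at substantially different rates to mislead you, which is unlikely because C-terminal EGFP generally preserves cadherin's catenin binding and localisation.

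The other thing your neighbouring junctions cannot report is a change confined to the exit site. They rule out appreciable general bleaching or laser drift, but the cancer cell could push its junction out of a single optical plane. That could cause sizeable dimming, although ordinary z-stacks spanning the vessel take care of it. The cell may also spread or part the junction, which is a real reduction in local VE-cadherin density, even if the molecules have only moved aside. With unsaturated images and fixed settings, background-subtracted EGFP intensity should track that density approximately linearly.

I would report a 40% local decrease in junctional VE-cadherin–EGFP intensity, to 0.60 of its pre-exit value, with no change at uninvolved junctions. Calculate the during-to-before ratio for each exit, divide it by the corresponding ratio for nearby junctions, and give the mean and confidence interval across larvae. That is a fair estimate of the local fall in junctional VE-cadherin, without implying that the protein was degraded.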